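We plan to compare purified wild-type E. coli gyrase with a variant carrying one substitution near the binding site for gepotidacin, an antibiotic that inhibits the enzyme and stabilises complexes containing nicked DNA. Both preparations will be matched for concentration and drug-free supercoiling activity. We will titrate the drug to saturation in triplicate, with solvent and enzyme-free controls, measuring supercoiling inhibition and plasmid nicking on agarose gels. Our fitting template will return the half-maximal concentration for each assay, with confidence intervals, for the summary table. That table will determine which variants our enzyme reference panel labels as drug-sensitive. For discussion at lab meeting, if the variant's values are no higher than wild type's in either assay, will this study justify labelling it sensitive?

A half-maximal concentration tells me how much drug produces half of an enzyme's own maximum response. It ranks sensitivity well when the maxima are alike, as with inhibitors that drive every enzyme to zero activity. Gepotidacin also acts as a poison, though, turning gyrase into DNA damage, so the amount of nicked complex matters alongside the concentration needed to form it.

A substitution near the site could preserve binding while shifting the bound enzyme's balance from cleaved towards resealed DNA. Suppose wild type nicks 30 percent of the plasmid at saturation and the variant nicks 3 percent, both with a midpoint of 1 µM. The table would show identical values, although the variant suffers a tenth of the damage at every dose. Titrating to saturation captures that difference on the gels, but the template leaves it out, and narrow confidence intervals would not expose it.

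Would the supercoiling assay cover the gap? Not reliably. Bound drug can stall the catalytic cycle without holding much DNA in the cleaved state, so normal inhibition can coexist with weak poisoning. Inhibition could also level off with substantial activity remaining and still return a low midpoint. Agreement between the two midpoints therefore does not settle the matter.

Unequal amounts of working enzyme could distort the comparison too, but matching concentration and drug-free activity makes that unlikely to be a large effect. Nicks already in the plasmid or caused by solvent are covered by the controls, and the zero-drug lanes give each preparation's baseline. Neither worries me much.

I would tell lab meeting that the midpoints alone will not justify the label. I am confident the gap is real, though I cannot predict whether this variant falls into it. Run the same experiments, add the maximum inhibition and the baseline-subtracted maximum fraction of plasmid nicked to the table, without scaling each curve to its own plateau, and call the variant sensitive only if those are also comparable to wild type.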